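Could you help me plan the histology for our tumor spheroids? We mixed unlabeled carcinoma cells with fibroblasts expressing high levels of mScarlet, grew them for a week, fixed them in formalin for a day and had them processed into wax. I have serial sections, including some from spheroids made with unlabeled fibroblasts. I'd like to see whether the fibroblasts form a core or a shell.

Your fibroblasts accumulated a large store of mScarlet, and fixative, solvents and hot wax then disabled some of it. Whatever still fluoresces may be enough to distinguish a core from a shell. Starting with immunostaining would commit you to two days, including a heating step that could erase this signal.

I would spend an hour on the following plan.

1. Choose one labeled and one unlabeled slide, and reserve the next in each series.
2. Barely melt the wax at around 60°C, then clear it in xylene twice for 3 minutes.
3. Allow 3 minutes apiece in 95% ethanol, 75% ethanol and distilled water.
4. Apply aqueous DAPI antifade and image straight away, holding one nonsaturating red exposure for both slides.
5. Look for cellular outlines clearly brighter than the control. Debris shining in both red and green is probably autofluorescent.

Strong mScarlet can survive in embedded mouse lung, but success elsewhere is uneven between labs. Test your processing by immunostaining a reserved slide known to contain labeled fibroblasts. If it reveals many more cells, or the direct image is blank or doubtful, rely on antibodies.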